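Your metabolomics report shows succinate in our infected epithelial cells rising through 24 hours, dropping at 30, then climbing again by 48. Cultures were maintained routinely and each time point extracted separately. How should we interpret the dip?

My best bet is a feeding artefact. If routine maintenance included a medium change after the 24-hour harvest, it would have removed accumulated succinate and reset nutrient supply, with levels rebuilding by 48 hours. I would check in this order:

1. Compare feeding and harvest times. A matching dip in lactate or uninfected controls supports this explanation.
2. Check the 30-hour internal standards, total signal and normalisation. Shifts across unrelated metabolites suggest an extraction or scaling problem.
3. If both are clean, examine viability and pathogen load, since cell loss followed by reinfection could produce two waves.

Avoid calling the response biphasic yet. To test it, sample at 24, 27, 30, 36 and 48 hours with matched mocks, extracting everything together in random order. Refeed half the wells at 24 hours and leave the rest untouched, since feeding them all could blunt the infection's metabolic effects unnoticed. A dip only in refed wells would confirm the artefact.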